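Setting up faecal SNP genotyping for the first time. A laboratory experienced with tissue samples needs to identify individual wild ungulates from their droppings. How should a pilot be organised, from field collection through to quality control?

I'd pilot about 20 animals with paired tissue and droppings, plus 50 field samples of varying freshness. The main adjustment from tissue is scarce host DNA, which makes heterozygotes look homozygous.

- Collect moist, glossy pellets from one pile per sample, changing gloves each time. Record location, weather and apparent age. Host cells sit on the surface, so shake one firm pellet, without breaking it, in your kit's starting volume of lysis buffer. Remove it, freeze the liquid promptly at −20°C and extract within a month. Swab another into lysis buffer, and keep spare pellets in at least five volumes of 95% ethanol. Silica is a fallback where liquids are awkward, but shaving dried or frozen pellets can lose many loci.
- Extract away from tissue and PCR products, with a blank in every batch. Compare swabs with washes, using a faecal DNA kit, since washing is less certain for ungulates and pellets over about two hours old.
- Screen with a short host nuclear qPCR and an inhibition control, since total DNA is mostly microbial. Confirm species with a mitochondrial marker.
- Test about 96 unlinked SNPs with local minor allele frequencies above 0.3 and amplicons under 120 bp, plus a sex marker. Amplicon sequencing suits thousands of samples, while microfluidic genotyping with preamplification suits smaller batches.
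- Genotype everything three times, accepting heterozygotes seen twice and homozygotes seen three times. Measure errors against tissue.

Aim for at least 80% of loci called per retained sample and a sibling probability of identity below 0.0001. Allow a few mismatches when matching, or errors will create extra animals. Before scaling up, use the results to set a qPCR cutoff and calculate cost per usable genotype.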